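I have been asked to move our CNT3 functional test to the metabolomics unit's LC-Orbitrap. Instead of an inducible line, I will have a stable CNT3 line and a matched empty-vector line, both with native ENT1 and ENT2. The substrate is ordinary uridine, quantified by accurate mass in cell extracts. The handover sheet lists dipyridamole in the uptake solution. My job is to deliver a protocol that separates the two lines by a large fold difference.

Accurate mass cannot distinguish added uridine from the cells' own, because they are the same molecule. My empty-vector signal will contain both, and it is my denominator. Dipyridamole could lift it proportionally more than the CNT3 signal, so the fullest block might give the poorest separation. Trapping of endogenous uridine would explain that, but it is untested, and I need to see how these lines behave.

First, I will plate both lines on polyornithine-coated 60 mm dishes, in triplicate for each of three treatments: no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) to block ENT1, and 5 µM dipyridamole. Every treatment gets matching substrate-free dishes, and I need spare dishes for protein.

My buffer will be 125 mM NaCl, 4.8 mM KCl, 5.6 mM glucose and 25 mM HEPES-NaOH at pH 7.4, plus CaCl₂, MgSO₄ and KH₂PO₄ at 1.2 mM each. After at least 20 minutes in 4 mL at 37 °C, the cells get 2 mL of warm buffer with their treatment and 10 µM uridine, omitted for blanks. At 10 minutes I will give four 4 mL ice-cold washes and extract with 1 mL methanol.

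Next I will normalise to protein and divide CNT3 by empty vector within each treatment. The highest ratio decides the protocol. My starting bet is NBMPR, though plain buffer may be almost as good. I will read the blanks for signs of retention without subtracting them, since taking away perhaps half of a small denominator makes it erratic.

For actual transport, I will calculate clearance from the difference in rates divided by uridine concentration, after confirming linear uptake. Pass limits will come from batches we trust. If someone later brings gemcitabine, I will rerun all three treatments, because dipyridamole could be the better choice there.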